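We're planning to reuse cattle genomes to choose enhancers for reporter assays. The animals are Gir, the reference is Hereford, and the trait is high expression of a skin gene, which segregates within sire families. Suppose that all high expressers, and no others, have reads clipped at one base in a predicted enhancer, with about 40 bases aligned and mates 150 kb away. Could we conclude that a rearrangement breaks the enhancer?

Population structure is the first thing most people would raise, but a signal that follows the trait within families is hard to explain that way.

The weak point is that a location would be resting on a very short match. If an individual has DNA that the assembly doesn't, a few dozen bases of shared repeat can draw its reads to an unrelated spot. They all stop matching at the same position, and individuals without that DNA contribute none.

Your 40 aligned bases could be such a repeat, with the reads really coming from a Gir segment near their mates, or somewhere else again. You might then spend months assaying an enhancer that is unbroken in every animal.

You could conclude only that trait-associated clipped reads map there. It may be a breakpoint, but precision and association can't show that. Check whether the 40 bases recur in the genome and whether the tails match anything. Then run long-range PCR and long-read sequencing across the enhancer, the mate site and any other cluster, preferably in opposite homozygotes. Amend the reference with the allele you recover and realign. If the enhancer sequence is normal and its cluster disappears along with the rest, build your reporters around the verified site instead.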